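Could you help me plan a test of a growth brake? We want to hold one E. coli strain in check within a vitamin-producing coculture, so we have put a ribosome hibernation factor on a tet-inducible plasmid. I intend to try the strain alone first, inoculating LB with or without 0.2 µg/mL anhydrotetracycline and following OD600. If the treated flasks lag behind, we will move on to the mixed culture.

You could end up crediting a brake that does nothing. Anhydrotetracycline given at inoculation can slow E. coli carrying just the backbone, although untransformed cells tolerate it. Merely adding a backbone control could then make a working brake look useless, because both strains lag.

Grow both in triplicate to OD600 0.5, and only then divide them between inducer and solvent. Accept the brake if induction costs it more doublings than it costs the backbone. This timing is not widely validated, so verify that your backbone strain grows equally well under both treatments.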